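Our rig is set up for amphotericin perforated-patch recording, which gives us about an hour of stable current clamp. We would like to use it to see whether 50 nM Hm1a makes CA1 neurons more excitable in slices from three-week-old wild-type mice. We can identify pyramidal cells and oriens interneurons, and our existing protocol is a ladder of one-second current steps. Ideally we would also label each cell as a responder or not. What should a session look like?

Build the session around a fixed synaptic stimulus that initially fires the cell half the time. A perforated patch still injects current at the soma, probably bypassing dendritic amplification, so your ladder can look unchanged in a cell that responds.

1. Cut angled parasagittal slices to preserve connections. Once access settles, hold near −60 mV with 50 pA or less, and omit synaptic blockers.
2. Stimulate the Schaffer collaterals. They excite pyramidal cells, which in turn excite oriens interneurons. Alveus stimulation skips that relay.
3. For each cell, set the strength so that ten shocks at 1 Hz produce four to six spikes.
4. Add Hm1a and retest at exactly that strength. The probability change is your primary result. It should be positive in pyramidal cells as well as interneurons, even though inhibition is intact.
5. Retune to 50% firing and divide the new strength by the old. Values below one show increased excitability.
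6. At matched probability, read threshold where dV/dt reaches 10 mV/ms, checking that access resistance has stayed steady. Alveus-driven interneurons should shift about 3 mV negative.
7. Cross-check threshold with 10 ms somatic pulses at rheobase.
8. Track the fiber volley and field EPSP slope throughout, since the drug may act upstream. It may also affect NaV1.2 or NaV1.3, and response size does not report NaV1.1 abundance.

Labeling single cells takes more trials. With probabilities p1 before and p2 after, and n independent trials each, the change has a standard error of sqrt[(p1(1−p1) + p2(1−p2))/n]. That is about 0.22 for ten trials and 0.10 for fifty. Collect fifty, and require a change beyond both two standard errors and the range of your own time-matched vehicle recordings. This rule is unvalidated, so treat the labels as provisional. Stay at 1 Hz, because these expectations are untested at high frequencies.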